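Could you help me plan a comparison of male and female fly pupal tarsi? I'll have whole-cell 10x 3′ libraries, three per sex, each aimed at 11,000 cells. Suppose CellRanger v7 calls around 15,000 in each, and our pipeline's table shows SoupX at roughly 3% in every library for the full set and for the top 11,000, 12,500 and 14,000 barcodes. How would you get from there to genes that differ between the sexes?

Correct each library with SoupX using its default cell calls and its own estimate. Extra calls in pupal leg data are a problem for this step when the low-UMI barcodes pull the estimate upward, so that too many counts get subtracted. Your table would already answer that concern, because leaving those barcodes out gives the same low 3%. You would have no need for `--force-cells` or another CellRanger run.

Continue with ordinary quality control. Look at any low-UMI peak as you pick each library's UMI threshold, and retain cells with 450 or more genes and at most 10% mitochondrial reads. Then normalize the data, cluster the six libraries together, and label the cell types.

For the comparison, sum the corrected counts within each cell type and library, using `roundToInt=TRUE` in `adjustCounts` so that you have integers to work with. Treat the libraries as your replicates, and test the three male samples against the three female samples in each cell type with DESeq2 or edgeR.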